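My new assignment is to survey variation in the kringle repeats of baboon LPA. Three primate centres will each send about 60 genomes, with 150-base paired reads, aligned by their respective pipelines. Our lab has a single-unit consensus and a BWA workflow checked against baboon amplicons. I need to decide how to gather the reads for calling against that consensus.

Gathering by coordinates would let three outside procedures define my sample. When an early classification is ambiguous, procedures can settle it differently, and no shared processing of the selected portion brings back the rest.

Here each aligner must choose between the repeat and similar flanking kringles. Lost reads could hide variants, and imported ones could invent them, making the colonies seem genetically distinct. That happens to human KIV-2 calls, though in baboons I can only suspect it.

Realigning to the consensus won't cancel those first placements, so I can't assume our validated accuracy. I'll group each whole BAM by read name, recover paired FASTQ, and remap all reads to the baboon genome with our checked version, options and reference before extracting. Running a few animals per centre both ways should show whether any centre's original files give matching calls and can be used directly.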